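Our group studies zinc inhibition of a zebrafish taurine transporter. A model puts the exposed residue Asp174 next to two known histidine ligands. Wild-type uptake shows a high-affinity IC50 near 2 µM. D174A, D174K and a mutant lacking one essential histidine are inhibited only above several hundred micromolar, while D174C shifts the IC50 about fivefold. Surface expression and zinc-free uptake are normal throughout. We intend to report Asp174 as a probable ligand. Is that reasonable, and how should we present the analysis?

Yes, that reading is reasonable. Such assignments go wrong when alanine leaves inhibition intact and modest lysine or cysteine effects are used to keep the model alive. Your D174A mutant loses high-affinity inhibition while expressing and transporting normally, so that concern does not apply. Proceed with the standard analysis.

1. Show surface expression and zinc-free uptake for every construct. These establish that the lost response does not simply reflect missing or inactive protein.

2. Normalise each titration to its own zinc-free control. Plot the full range, from submicromolar to millimolar, with wild type and the histidine mutant on the same axes.

3. Compare a one-component fit with v/v0 = f/(1 + [Zn]/K1) + (1 − f)/(1 + [Zn]/K2). In this expression, v/v0 is normalised uptake, K1 and K2 are the high- and low-affinity IC50 values, and f is the share inhibited through the high-affinity site.

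4. Overlay D174A and D174K on the histidine mutant. Matching curves indicate that only background inhibition remains. For those constructs, report that no high-affinity component was detected instead of forcing a value for K1.

5. Give K1 and f, with uncertainties, for wild type and D174C. Describe the shift as a change in inhibitory potency, since an IC50 is not a binding constant.

6. Illustrate where Asp174 lies relative to the histidines, noting its domain and access to water in the modelled conformations.

You can then write: "Asp174 is required for high-affinity zinc inhibition and, given its predicted position, is a probable ligand." Lead with the alanine result, and present lysine and cysteine as consistent with it.

Results from this kind of mapping vary between labs, so check that the overlay holds across your independent transfections. A zinc-bound structure could later establish the contact directly, but your proposed wording does not need to wait for one.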